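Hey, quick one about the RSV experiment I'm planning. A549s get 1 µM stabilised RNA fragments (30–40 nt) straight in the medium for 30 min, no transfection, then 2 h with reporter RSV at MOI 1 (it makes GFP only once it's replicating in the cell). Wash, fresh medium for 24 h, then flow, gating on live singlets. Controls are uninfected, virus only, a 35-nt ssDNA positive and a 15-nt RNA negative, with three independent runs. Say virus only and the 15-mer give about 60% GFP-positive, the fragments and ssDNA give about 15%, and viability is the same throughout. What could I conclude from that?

Let's put the numbers up first. At MOI 1, we expect about 63% of cells to receive an infectious particle, so 60% is sensible. Dropping to 15% means 75% fewer green cells, or roughly a five- to sixfold fall in effective infectious dose.

Could the oligos be hiding GFP in cells that are really infected? They would have to reach the cytosol, bind GFP and dim it enough to push three quarters of the positive cells below our gate. But without transfection, little gets in, and most of that stays in endosomes. We also wash before appreciable GFP is made, and its chromophore is buried inside a protein barrel. The RNA and the unrelated ssDNA would both need this unusual ability, so we can dismiss it.

Could we instead be losing infected cells before counting them? Gating on live singlets excludes dead cells and large syncytia, but we would need to lose nearly 90% of the infected cells, selectively, to turn 60% into 15%. Viability is unchanged and fusion should be limited at 24 hours, so that is unlikely too. The inactive 15-mer also shows that adding just any oligo doesn't lower the readout.

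So we can conclude that the fragments inhibit RSV infection of A549 cells, cutting the infected fraction by about 75% at 1 µM, similar to the ssDNA and without detectable toxicity. Because they are present only before and during inoculation, the likeliest target is an early step such as attachment or entry, although GFP alone doesn't identify the step or tell us whether they act on the virus or the cell. The pattern fits a length-dependent effect, provided the 15-mer has the same stabilising chemistry, and it doesn't establish sequence specificity. If we want to go further, a scrambled fragment of matching length and a treatment added after the wash would address sequence and timing.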